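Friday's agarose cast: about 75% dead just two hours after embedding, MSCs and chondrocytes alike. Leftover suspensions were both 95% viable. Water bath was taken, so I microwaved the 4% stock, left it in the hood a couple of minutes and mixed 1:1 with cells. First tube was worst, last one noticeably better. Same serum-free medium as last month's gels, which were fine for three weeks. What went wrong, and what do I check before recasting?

The agarose was almost certainly too hot. Microwaved stock can still be above 70°C after a couple of minutes, so even a 1:1 mix could reach a lethal 50°C or so. The last tube did better because the stock was cooling, and the healthy leftover suspensions clear your harvest.

Before recasting:

- Hold melted low-melt agarose in small aliquots at 38 to 40°C for at least 15 minutes. A heat block or a monitored beaker of warm water will do if the bath is taken.
- Measure the temperature inside a dummy aliquot, and only add cells at 40°C or below.
- Confirm that it's the low-melt grade, since standard agarose at 4% can start setting at these temperatures.
- Make fresh stock, because boiling concentrates both agarose and salts. Weigh it before and after melting, and replace the loss with sterile water.

Warm the cells to 37°C just before mixing, then cast one small test gel and do a live/dead stain at two hours. Around 90% viability means you can go ahead. If it's still poor, check that the stock was made in 1× PBS, as osmotic shock is the next suspect, and try last month's agarose lot.

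I'd discard Friday's gels, including the last tube's, since heat-stressed survivors won't give trustworthy results.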